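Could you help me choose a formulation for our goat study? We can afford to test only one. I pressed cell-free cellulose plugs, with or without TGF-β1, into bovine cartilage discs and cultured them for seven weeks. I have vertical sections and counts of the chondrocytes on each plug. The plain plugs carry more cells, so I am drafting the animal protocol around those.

Choosing now could eliminate a formulation that protects cartilage. Cultured cartilage sheds its surface, apparently freeing cells that settle on implants, so deteriorating controls can look better.

Blind your slides and grade each counted section: 0 for smooth, 1 for lamina splendens (surface film) lost, 2 for moderate erosion, and 3 for complete surface loss. Compare per-disc counts overall and at similar grades. If treated discs are smoother, fewer cells cannot exclude attraction. If grades barely overlap, counts cannot settle your choice.

Findings vary between laboratories and matching is unvalidated, so plot counts against grades across your own animals first.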